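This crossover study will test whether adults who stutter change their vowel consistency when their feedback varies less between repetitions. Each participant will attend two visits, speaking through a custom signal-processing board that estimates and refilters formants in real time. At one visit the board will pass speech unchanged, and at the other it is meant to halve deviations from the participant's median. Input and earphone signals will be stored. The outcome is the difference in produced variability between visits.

We will fix the gain from pilot recordings, beginning at 0. An independent offline tracker will measure both signals over matching windows, giving each participant's R, the mean heard distance from the baseline median divided by the mean produced distance, in cents. The gain will rise only if R lies clearly below 0.5.

This precaution is needed because estimation and filter errors persist as requested deviations shrink. Zero gain can leave around half, although the amount for this board is unknown. Accurate magnification will not count as validation, and visit differences will be interpreted against R.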